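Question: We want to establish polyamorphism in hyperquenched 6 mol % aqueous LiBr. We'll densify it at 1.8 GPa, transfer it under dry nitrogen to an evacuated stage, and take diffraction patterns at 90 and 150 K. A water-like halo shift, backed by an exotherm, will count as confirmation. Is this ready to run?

Best answer: Frost is the usual objection, but your dry transfer and vacuum deal with it. The gap is that two snapshots are being asked to reveal a pathway. Glass that merely unpacks as it softens can give the same pair as glass that transforms.

LiCl solutions can mislead in this way, probably because they soften at nearly the temperature where water converts. Your bromide could give the same false confirmation. That is an extrapolation, and even the chloride findings vary by lab, so check before claiming either mechanism.

Add pressure-annealed samples, including water and concentrated LiBr. Scan each just past its first exotherm, anneal (try 128 K for 30 minutes), cool and rescan. Polyamorphism should give the dense state a distinct, lower glass transition. Relaxation should give both states one large transition resembling the concentrated sample's, so never judge from the expanded state alone. Also fill in your diffraction at 2 K spacing. Coexisting halos support a transition, but broad overlapping ones can pass for drift, so require the calorimetry to agree.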